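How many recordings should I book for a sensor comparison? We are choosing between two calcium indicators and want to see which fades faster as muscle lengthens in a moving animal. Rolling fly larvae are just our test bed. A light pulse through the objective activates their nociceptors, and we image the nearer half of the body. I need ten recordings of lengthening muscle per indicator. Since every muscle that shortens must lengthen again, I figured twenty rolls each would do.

Book about sixty rolls per indicator, or trigger rolling through the Goro command neurons instead.

Every muscle does lengthen again, but usually on the side you cannot see. Larvae roll toward nociceptive input, and with light arriving through the objective, roughly 80% of rolls show the near muscles shortening into the C-bend. Twenty rolls would leave you only three or four useful recordings. Plan with rolls needed = 6 × relaxing views wanted.

Goro neurons lie downstream of the nociceptors, and activating them can give either view, possibly because this bypasses information about where the stimulus is. Measure that yield before booking, and use the same trigger for both indicators.

Label every movie as contracting or relaxing, report both totals, and compare fading only in the relaxing set. An even split of clockwise and counterclockwise rolls is no substitute for those labels. Also avoid fitting a decay to a muscle disappearing into the bend, where neighbors blur together while they may still be active.

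The ratio is known only from limited work on second instars, so count your first session's views and adjust.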